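How long must you wait before saying that something doesn't work? In certain mice with deficient uterine glands and a weak progesterone response, the implantation signal LIF does nothing on the normal day of pregnancy. Their wombs become ready late, and the same treatment a day afterwards lets embryos attach.

Bacterial testing has its own appointed hour. Plates are read after one night, when the area around an antibiotic disk may look sterile. Some survivors need a second night to form visible colonies. In each case, a timetable made for typical subjects writes off the stragglers.

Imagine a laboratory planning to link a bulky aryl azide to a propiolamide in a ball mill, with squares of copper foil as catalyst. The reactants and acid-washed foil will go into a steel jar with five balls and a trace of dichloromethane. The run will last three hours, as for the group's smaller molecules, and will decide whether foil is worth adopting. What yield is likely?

Here too, one appointment, fixed by better performers, decides the fate of a slower candidate, and whatever would have happened afterwards counts as nothing. The crowded molecules resemble the lagging womb, and three hours is the overnight reading. The yield will probably be low, and foil may be rejected unjustly.

Unlike the bacteria, though, this reaction may need more than patience. With copper mesh, the reducing agent sodium ascorbate can roughly triple an early yield, despite the copper already being metal, and milling on to eight hours can double it again. Why ascorbate helps is unproven, and few compounds have been tried. That foil behaves similarly is only a suspicion.

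To settle it, the group should first verify that the azide withstands heat and impact and carries no sodium azide. They should then mill with and without one equivalent of ascorbate, measure conversion against an NMR standard at three, six and eight hours, and withhold judgment on foil while product is still accumulating.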